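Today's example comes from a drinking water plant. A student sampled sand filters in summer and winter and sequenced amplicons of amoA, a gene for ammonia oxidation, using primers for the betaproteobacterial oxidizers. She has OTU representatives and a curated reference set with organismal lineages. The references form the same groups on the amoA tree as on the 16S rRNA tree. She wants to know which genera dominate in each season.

The usual approach is to train a naive Bayesian classifier on organismal lineages, and its weakness is that it assumes those lineages follow the gene's history. For a gene such as nrfA, they do not. One gene clade spans several phyla, the bootstrap votes scatter, and many OTUs stop at Bacteria. There we would prefix every rank of each reference with its gene clade, giving the votes somewhere to gather.

But look at our student's two trees. They recover the same groups. References with similar amoA sequences already share organism names, so their votes will reinforce one another. Clade prefixes would mostly repeat what the labels already say.

She should therefore go ahead with the ordinary taxonomy. She runs classify.seqs on her representatives, chooses a bootstrap cutoff by checking errors on held-out references, and reports each OTU at its deepest supported rank. She then sums reads by genus and compares relative abundances between summer and winter. If an abundant OTU lacks a genus, she places it on the tree to see whether a close reference is missing.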